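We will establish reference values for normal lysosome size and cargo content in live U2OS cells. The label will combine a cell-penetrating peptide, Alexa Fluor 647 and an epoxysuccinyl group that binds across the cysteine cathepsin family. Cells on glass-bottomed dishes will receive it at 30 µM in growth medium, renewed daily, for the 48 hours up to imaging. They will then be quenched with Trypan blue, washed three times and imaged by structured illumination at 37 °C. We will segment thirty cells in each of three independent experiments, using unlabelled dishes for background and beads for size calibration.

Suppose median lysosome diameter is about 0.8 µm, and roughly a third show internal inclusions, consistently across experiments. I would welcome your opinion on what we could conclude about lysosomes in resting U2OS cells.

Let's start with how the label binds. An epoxysuccinyl group, the reactive part of E-64, attaches covalently to the active-site cysteine, so every cathepsin we label is one we inactivate. A brief trace pulse might spare most activity, but 30 µM with a cell-penetrating peptide, renewed over 48 hours, should inhibit much of the family, including newly made enzyme. Meanwhile, endocytosis and autophagy keep delivering cargo. Cathepsin D and other proteases are unlikely to compensate fully, so we expect swollen lysosomes containing undigested material. Those are exactly the two features we are measuring.

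Do our comparisons remove that effect? Unlabelled dishes have working cathepsins, but give us only background fluorescence. Beads calibrate the optics, and structured illumination blur of roughly 0.1 to 0.15 µm is small against a 0.8 µm object. All three experiments share the inhibition, so their agreement would simply reproduce it.

We could conclude that lysosomes measure about 0.8 µm, with inclusions in a third, after two days of exposure to a cathepsin inhibitor. We cannot adopt those as resting values, which are probably lower on both counts by an amount these data cannot give. For reference values, we should use a short pulse, perhaps 30 minutes at the lowest workable concentration, image promptly and confirm that proteolysis is preserved. We should also compare untreated, pulsed and 48-hour cells using an independent marker such as endogenously tagged LAMP1, with electron microscopy for inclusions. An E-64d arm would show whether inhibition alone reproduces the appearance.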